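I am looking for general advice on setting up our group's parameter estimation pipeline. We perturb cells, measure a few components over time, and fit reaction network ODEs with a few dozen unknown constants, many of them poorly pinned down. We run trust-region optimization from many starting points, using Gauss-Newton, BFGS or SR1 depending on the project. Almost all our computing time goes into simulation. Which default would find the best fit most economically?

Make your default step the combination of gradient and Newton directions that minimizes the quadratic model within the trust radius. Software often calls this the 2D subspace option.

An exact full-space solution looks like a free upgrade, yet with all three approximations it generally spends more gradient evaluations per successful start. It appears more vulnerable to faulty curvature, including SR1's misleading negative eigenvalues.

Not every group sees this advantage. Check by launching both from one set of starts, tallying finishes within two negative log-likelihood units of the best found, and weighing each tally against gradient evaluations spent.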